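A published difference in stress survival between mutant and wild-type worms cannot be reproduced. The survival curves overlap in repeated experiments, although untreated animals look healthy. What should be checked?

Check the effective stress dose first, because curves overlap when treatment is too harsh or too mild. Compare your wild-type median survival with the published value, then run four or five doses on both strains alongside a known sensitive or resistant control, such as daf-2. If that control doesn't separate either, the assay is the problem. Make chemical stressors fresh, or measure the actual plate temperature for heat shock.

If the control behaves, check the strains. Confirm the allele by PCR or sequencing and thaw fresh stocks of both, since mutants accumulate suppressors and laboratory N2 lines differ.

Next, compare conditions with the paper, particularly age, growth temperature, bacterial food, FUdR, and liquid versus plates. Match animals by developmental stage, and keep them fed and uncontaminated for three generations, because earlier stress can alter resistance in worms that look healthy. Score blind, censor bagged and missing worms as the authors did, and aim for 80 to 100 animals per strain in each of three runs.

If the curves still overlap, request the authors' mutant, wild type and working protocol, and test them beside yours. A difference that appears only in their stocks and disappears on outcrossing points to a background mutation.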